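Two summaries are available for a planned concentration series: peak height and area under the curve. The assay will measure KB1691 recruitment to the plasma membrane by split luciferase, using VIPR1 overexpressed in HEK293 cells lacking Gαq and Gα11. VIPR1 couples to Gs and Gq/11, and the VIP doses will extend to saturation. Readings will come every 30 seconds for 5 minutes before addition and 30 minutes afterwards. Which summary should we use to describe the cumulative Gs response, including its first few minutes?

Begin with the light from one well, L(t). It depends on sensor recruitment, but also on cell number and expression. Dividing by the well's mean baseline, B, adjusts for those differences in brightness and gives F(t) = L(t)/B. Vehicle wells capture substrate decay and the disturbance of addition, so the agonist response is R(t) = F(t) for agonist minus F(t) for vehicle.

Next, ask what drives R(t). In ordinary HEK293 cells overexpressing VIPR1, KB1691 at the plasma membrane reports a Gq/11-dependent signal as well as Gs. That signal can be early and brief, and it could inflate either summary. There, the Gs estimate would have to come from wells treated with YM-254890.

These cells have no Gαq or Gα11, so that signal cannot arise. R(t) can therefore be read as Gs from the first time point, with no inhibitor or correction.

The choice now depends only on the question. The peak retains a single value, whereas the area reflects both size and duration. For readings half a minute apart, the area is the sum of 0.5 × (R₁ + R₂)/2 over all adjacent pairs. Use the area under the untreated curve across the full 30 minutes.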